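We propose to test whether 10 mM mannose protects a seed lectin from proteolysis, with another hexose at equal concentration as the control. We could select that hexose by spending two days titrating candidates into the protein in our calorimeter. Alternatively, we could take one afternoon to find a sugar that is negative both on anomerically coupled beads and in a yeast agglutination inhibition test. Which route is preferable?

Osmotic differences are the obvious objection, but equal concentrations of hexose dispose of that.

My concern is that the quicker route relies on two tests with overlapping blind spots. Whatever lies in the overlap is missed by both, and their agreement breeds false confidence. Clinical laboratories can miss yeasts in blood cultures with two successive stains, possibly because sparse or clumped cells never reach either slide.

Here the beads would miss a pocket that encloses the anomeric hydroxyl, and inhibition would miss it too if it lay apart from the yeast-binding sites. A control bound there might itself protect the lectin, making mannose look less effective.

Take the first route. This lectin may have no such pocket, but two negatives of this kind cannot exclude binding as tight as that of mannose. Titrate mannose and several candidates, starting at 20–50 mM, into about 50 µM protein, and recheck flat results at another temperature. Choose a control whose occupancy, [sugar]/(Kd + [sugar]), is negligible at 10 mM, remembering that even a Kd of 45 mM gives 18%.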